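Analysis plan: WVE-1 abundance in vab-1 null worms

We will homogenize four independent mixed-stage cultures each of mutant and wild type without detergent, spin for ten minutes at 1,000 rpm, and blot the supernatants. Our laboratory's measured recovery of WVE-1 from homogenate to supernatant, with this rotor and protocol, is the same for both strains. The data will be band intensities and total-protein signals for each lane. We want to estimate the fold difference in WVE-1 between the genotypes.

We will estimate abundance from the cleared supernatants. Clearing distorts a WVE-1 comparison when the genotypes lose different shares to the pellet, as unc-40 nulls and wild type do. Here, recovery is measured as equal under our own spin conditions, so the removed share cancels from the ratio and no additional fractions are needed. Each WVE-1 band will be normalized to its lane's total protein and divided by the wild-type value from the same batch. We will report the geometric mean of the four ratios, with its confidence interval, as the fold difference.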